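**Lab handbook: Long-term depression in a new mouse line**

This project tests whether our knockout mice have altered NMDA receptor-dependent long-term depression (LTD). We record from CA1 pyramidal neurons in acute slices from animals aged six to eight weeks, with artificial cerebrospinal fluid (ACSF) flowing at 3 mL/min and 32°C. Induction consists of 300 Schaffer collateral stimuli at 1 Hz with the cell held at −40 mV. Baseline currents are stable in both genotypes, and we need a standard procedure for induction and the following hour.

Most people would simply end the train and keep recording in ordinary ACSF, and that is correct here.

A special stopping step is needed when NMDA is added to the bath. At this age, just 20 µM for three minutes can depolarize some neurons permanently if it is merely washed out, probably because the drug remains in the tissue. The remedy, which preserves LTD, is an immediate five-minute chase with 100 µM of the antagonist APV in ACSF with 1.3 mM Mg²⁺ and 1 mM ascorbate. Our induction uses synaptically released glutamate, which diffusion and transporters clear rapidly after each pulse. No applied agonist remains to be blocked.

1. **Collect a short, stable baseline at −70 mV.** Give test pulses every 20 seconds, a rate unlikely to induce plasticity. Keep the time from break-in consistent, because dialysis can affect LTD.
2. **Step to −40 mV and deliver the train.** Depolarization partly relieves magnesium block, allowing calcium to enter at active synapses.
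3. **Return to −70 mV in the same ACSF.** Stopping the pairing ends the stimulus, so no solution change is required.
4. **Resume test pulses for an hour.** Leave stimulus strength unchanged so that responses remain comparable with baseline.
5. **Monitor series resistance and holding current.** Deteriorating access can imitate depression. Set exclusion limits beforehand and log every rejected cell.
6. **Interleave recordings without pairing.** These reveal how far responses drift with time alone.
7. **Divide each cell's mean response over the last ten minutes by its baseline mean.** This adjusts for different starting amplitudes. Compare knockouts with wild-type littermates, accounting for cells that came from the same mouse.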